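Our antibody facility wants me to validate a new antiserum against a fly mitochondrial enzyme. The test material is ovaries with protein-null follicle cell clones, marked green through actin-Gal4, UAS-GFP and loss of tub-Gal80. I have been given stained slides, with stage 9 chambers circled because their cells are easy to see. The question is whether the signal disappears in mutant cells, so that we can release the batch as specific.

I could wrongly reject a good antiserum here. From stage 6, Gal4 probably swamps Gal80, so green cells may still carry the gene and stain normally. I'll judge younger chambers instead. Only one lab's unquantified observation backs this, so I'll also look for green cells in matched flies missing FLP.

Using stage 9 would require independent marking, such as ubiquitin-driven nuclear GFP loss. Even then, blank patches could be healthy-looking cells damaged during dissection. I'd use needles gently, postpone pipetting until after fixation, find twin spots and check whether clone-free ovaries show similar blanks.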